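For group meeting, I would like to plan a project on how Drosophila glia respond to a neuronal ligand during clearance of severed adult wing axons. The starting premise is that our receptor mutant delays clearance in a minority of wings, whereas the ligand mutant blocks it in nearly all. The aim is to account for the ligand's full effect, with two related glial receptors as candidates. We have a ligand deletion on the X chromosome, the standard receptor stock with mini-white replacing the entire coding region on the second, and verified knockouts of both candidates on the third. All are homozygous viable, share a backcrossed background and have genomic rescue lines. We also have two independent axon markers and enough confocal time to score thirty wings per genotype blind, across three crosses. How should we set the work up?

The gap between the two mutants suggests that the ligand has another route into glia, but would we see the same gap if our receptor allele were merely leaky? With the entire coding region gone, there is no residual protein to invoke, and maternal product is very unlikely to last into adult wings. The shared background and genomic rescues address stray mutations and effects of the mini-white insertion. Two axon markers protect us against mistaking one reporter's persistence for uncleared debris. Because the ligand is on the X, careless crosses could compare hemizygous males with heterozygous females, but homozygous viable stocks make matching sexes easy.

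So redundancy is a reasonable hypothesis. Either candidate could look normal alone and matter only when the known receptor is missing, which makes the combinations the informative genotypes. The doubles are straightforward across the second and third chromosomes. The triple needs a recombinant third, which could be slow if the candidates lie close together.

What else would make a combination resemble the ligand mutant? Related receptors might jointly support glial survival or wrapping, and wings with missing glia would retain debris whatever the ligand was doing. Genomic rescue would correct both defects together. Adding the ligand deletion would hardly help, since its block is already near the ceiling. We have no evidence of such a developmental defect, but the clearance score could not expose it.

We will compare controls, the ligand deletion, all three receptor singles and both doubles with the known receptor, using age-matched males and thirty wings scored blind across three crosses. We build the triple only if both doubles fall short. Whichever combination matches the ligand mutant gets the rescues and second marker, plus a check of glial number and wrapping in uninjured wings. If those glia look normal, we can reasonably propose that these receptors account for the ligand's effect, leaving direct binding for later.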